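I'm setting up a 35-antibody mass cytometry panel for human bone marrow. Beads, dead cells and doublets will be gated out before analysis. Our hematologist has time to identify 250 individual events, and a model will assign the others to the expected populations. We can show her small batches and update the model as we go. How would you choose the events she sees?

Show her the events that the model finds hardest to classify. It is tempting to stop at the 75th percentile of uncertainty in case a few doublets survived gating, but in cleaned mass cytometry data at this budget, that choice consistently performs below random sampling.

After gating, apply an arcsinh transform, center and scale the channels, and retain 20 principal components. Rotate through your expected populations, picking the unused event with the highest mean signal for each population's known markers, until she has labeled 20.

Fit a random forest. Find each unlabeled event's largest class probability, and give her the ten events for which that value is lowest. Refit after every batch until you reach 250. Set an event aside when separate evidence confirms a doublet or debris.

Run this way, selection dependably beats a random draw, though the marker-picked events may account for some of the margin. Keep that starting set, and fill all 23 later batches from the least confident end.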